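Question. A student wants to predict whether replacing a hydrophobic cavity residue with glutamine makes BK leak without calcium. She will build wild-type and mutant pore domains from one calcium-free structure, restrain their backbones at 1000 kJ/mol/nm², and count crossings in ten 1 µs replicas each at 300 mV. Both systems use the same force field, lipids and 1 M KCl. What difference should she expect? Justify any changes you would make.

Model answer. Force fields often misjudge absolute conductance, but that matters little here, as she seeks a large relative change under identical conditions. The weakness is that both arms of the comparison are denied a motion on which the baseline depends. If a method already disables a process in the reference, a treatment that disables the same process will seem to do little.

Wild-type calcium-free BK stops conducting in simulation when its inner helices approach one another, rotate hydrophobic side chains inward and expel water. A polar substitution might cause a leak by keeping that water in. With its backbone fixed, however, the wild type is already wet and conducts like an open channel. She should expect substantial current in both, and might dismiss a mutation that really does cause a leak.

The restraints make her closed reference look open, so they must come off before she measures. After about 50 ns of restrained equilibration, each system needs at least 200 ns with no protein position restraints and no field, extended until cavity water, helix spacing and side-chain orientations are steady. The ten replicas should also be unrestrained, and a known open structure should follow the same protocol. She should first confirm that wild-type hydration and current fall well below that control, and then ask whether the mutation restores them.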